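A food chemist would naturally assume that each crystal form in fat needs just one curve in an NMR fit. Yet that model reports α crystals in cocoa butter containing none. The curve for the other forms is probably too rigid, and the α term collects the leftovers.

Psychologists make a similar commitment when they decide beforehand how many points in an image attract people's memories of a dot. Adjacent regions collapse into one, and its fitted position can be wrong. Neither model can add a missing part, so each distorts the parts it has.

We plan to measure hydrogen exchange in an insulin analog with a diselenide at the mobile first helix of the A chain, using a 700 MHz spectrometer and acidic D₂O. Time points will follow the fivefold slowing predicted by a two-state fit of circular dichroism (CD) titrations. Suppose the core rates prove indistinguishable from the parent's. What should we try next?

The prediction also comes from a fixed inventory: folded and unfolded. A molecule with one melted helix has no entry, although CD detects that melting. Like the α amplitude or the attracting point, the fitted free energy probably shifts to cover the omission. Trusting it, we might discard sound exchange data or a useful analog.

Anchoring a labile helix can give a large CD gain with little global stabilization. On limited evidence, core slowing of only about 1.3-fold is plausible, so redesign for a small core effect and larger local ones.

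1. Match conditions between methods and check for dimers.
2. Sample both proteins on one schedule, concentrated between 0.25 and 3 parent half-lives, seeking 5% precision.
3. Catch fast amides near the bridge with early one-dimensional spectra.
4. Look for sharper amide lines, more helical shifts and slower proteolysis.
5. Report core and local protection separately.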